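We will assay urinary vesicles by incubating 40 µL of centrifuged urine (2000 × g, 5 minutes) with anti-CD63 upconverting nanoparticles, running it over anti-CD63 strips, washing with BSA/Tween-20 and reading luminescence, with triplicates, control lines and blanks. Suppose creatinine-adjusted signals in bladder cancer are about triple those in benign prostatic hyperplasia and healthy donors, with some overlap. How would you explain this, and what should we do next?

Because you use anti-CD63 for both capture and detection, a specific signal needs several CD63 copies on one object, which favours vesicles over free protein. Soluble urine components could still stick nanoparticles to the line, and buffer blanks would not reveal that. However, they would have to survive the BSA/Tween wash, supply much of the signal and be selectively raised in cancer. Some background is likely, but a threefold difference from that source is much less so.

The vesicles' origin is less certain. Bladder tumours sit in direct contact with urine and can shed into it, but they also bleed and attract leukocytes, and both platelets and leukocytes release CD63-positive vesicles that survive your spin. Your hyperplasia group offers some reassurance, although it may not match the cancer group for bleeding. This could affect diagnostic specificity without making the vesicle increase false.

The likeliest explanation is that bladder cancer urine contains more CD63-bearing vesicles, possibly with more CD63 on each. The overlap is expected, since normal urinary tract cells also shed them and tumour burden varies.

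Next, fractionate a few high and low samples by size exclusion and confirm that the signal follows the vesicle fractions, falls after detergent lysis and is absent on an irrelevant-antibody line. Then set a cutoff by ROC analysis and test it in an independent cohort that includes benign haematuria and infection, recording blood, leukocytes, stage and grade. If overlap limits performance, pair CD63 with a tumour-associated surface marker.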